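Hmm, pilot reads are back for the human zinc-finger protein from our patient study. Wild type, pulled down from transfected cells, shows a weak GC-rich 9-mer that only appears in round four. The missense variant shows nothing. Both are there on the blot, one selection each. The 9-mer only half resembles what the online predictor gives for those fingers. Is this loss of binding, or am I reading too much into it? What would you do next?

I wouldn't call it loss of binding yet. A motif that only appears in round four means the wild type barely worked, so a blank from one variant selection could easily be chance.

The first question is whether the 9-mer is real. Late, weak, GC-rich motifs can come from library or PCR bias, or from a protein that co-purifies from the cells. The partial match doesn't settle it, since predictors are often only partly right and not every finger contacts DNA.

Before doing more bench work, track the 9-mer through the input and every round of both selections. A real site should rise steadily in many different reads, rather than a few amplified clones. Look for it in unrelated selections too, and compare it with known motifs, especially the SP/KLF family.

Then I'd repeat the experiment:

- Make both proteins in wheat germ extract, full length and as the finger array alone. Human C2H2 arrays tend to give motifs more often from wheat germ than from cell lysate, and it also helps exclude a human partner. It won't suit every protein, so run your lysate wild type alongside.
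- Run three selections per protein from independent preparations, side by side, with tag-only and known zinc-finger controls. Do four or five rounds and sequence them all.
- Match protein amounts on the beads, remembering that a band doesn't prove folding or activity.
- Include about 50 µM zinc, leave out EDTA, and keep PCR cycles low.

Once the motif reproduces, titrate both proteins in a gel shift or bead-binding assay against the best site and a mutated version. That measures the difference much better than selection does. If there's still no convincing motif, try ChIP-seq or selection on genomic fragments, as long arrays can need sites too rare in a random library.

Check where the substitution sits, too. Losing a zinc-coordinating cysteine or histidine makes loss of binding plausible, whereas a change at helix position −1, 2, 3 or 6 could alter specificity, so search the variant reads for a motif of their own.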